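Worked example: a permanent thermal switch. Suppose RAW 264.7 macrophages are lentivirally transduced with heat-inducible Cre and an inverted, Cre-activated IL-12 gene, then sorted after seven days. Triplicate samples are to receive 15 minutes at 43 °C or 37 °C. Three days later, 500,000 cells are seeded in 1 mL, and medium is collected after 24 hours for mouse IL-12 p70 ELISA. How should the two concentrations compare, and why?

The 43 °C samples should contain much more IL-12 p70, with the 37 °C samples near background apart from any leaky Cre activity. Heat briefly induces Cre, which flips the IL-12 gene into its active orientation. That DNA change is inherited, so secretion continues after the heat response has faded.

Could the macrophages' own IL-12 explain the difference? Both groups were transduced at least ten days before seeding, so any viral stimulation is shared and should have subsided. RAW 264.7 cells also make little p70 even when stimulated, and brief heating three days earlier is very unlikely to induce it. With equal cell numbers and collection times, the excess reflects the engineered switch.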